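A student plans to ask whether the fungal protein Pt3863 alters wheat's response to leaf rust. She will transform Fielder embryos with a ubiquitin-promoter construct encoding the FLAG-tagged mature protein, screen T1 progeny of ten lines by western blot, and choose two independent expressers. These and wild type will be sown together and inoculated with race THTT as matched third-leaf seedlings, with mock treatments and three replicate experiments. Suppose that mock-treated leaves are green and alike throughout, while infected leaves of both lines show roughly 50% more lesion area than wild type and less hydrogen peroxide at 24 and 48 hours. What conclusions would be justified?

The first thing I would ask is whether constant expression of a fungal protein simply makes unhealthy wheat that copes badly with any infection. To explain 50% more lesion area, that would probably require an appreciable developmental delay or leaf stress. Your plants are sown together and matched at the third leaf, and the mock leaves stay green and alike, so this is unlikely. A subtle physiological change remains possible, but the weaker peroxide response at 24 and 48 hours, before symptoms develop, fits impaired early defence well.

An insertion effect or tissue-culture mutation could also alter susceptibility. However, two independent lines would have to acquire the same lesion and peroxide phenotypes by chance, which is improbable. Null segregants would be a useful extra comparator, but the interpretation does not hinge on them.

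You would be justified in concluding that Pt3863 expression increases Fielder seedling susceptibility to THTT and reduces early hydrogen peroxide accumulation during infection. This supports a role as an effector that suppresses host defence. It does not yet show that the lower peroxide causes the extra disease, identify a host target, or establish that the fungus needs Pt3863 at its natural expression level.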